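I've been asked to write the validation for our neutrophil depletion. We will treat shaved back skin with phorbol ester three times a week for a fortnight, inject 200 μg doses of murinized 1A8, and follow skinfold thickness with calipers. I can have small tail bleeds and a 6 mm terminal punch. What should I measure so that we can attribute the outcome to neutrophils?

The attribution assumes that the groups will differ in only one cell type. But an animal has time to respond during a long depletion, and a check designed to catch collateral killing will happily pass a population that has expanded. If that population can influence the endpoint, I have two variables.

For us, that means monocytes. The murinized antibody can eliminate neutrophils and yet increase monocytes in blood and inflamed skin. Nobody knows why, or whether the increase affects thickness. Still, it could fill in for the missing cells and give us a false negative, or produce a difference that we'd credit to neutrophils.

So my acceptance rule must be sustained neutrophil loss with monocytes neither up nor down. I'll bleed at baseline, 24 hours after each dose and just before the next, then digest the punch. Ly6G will be masked, so within live CD45+ CD11b+ cells I'll take neutrophils as Ly6C-intermediate and Siglec-F-negative, and also CD115-negative in blood. Monocytes will be CD115-positive in blood and Ly6C-high in skin. I'll compare counts per microliter and per punch with inflamed isotype controls.

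If monocytes climb, interpretation waits for a repeat with the less efficient rat 1A8, which will need its own controls and must pass the same rule.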